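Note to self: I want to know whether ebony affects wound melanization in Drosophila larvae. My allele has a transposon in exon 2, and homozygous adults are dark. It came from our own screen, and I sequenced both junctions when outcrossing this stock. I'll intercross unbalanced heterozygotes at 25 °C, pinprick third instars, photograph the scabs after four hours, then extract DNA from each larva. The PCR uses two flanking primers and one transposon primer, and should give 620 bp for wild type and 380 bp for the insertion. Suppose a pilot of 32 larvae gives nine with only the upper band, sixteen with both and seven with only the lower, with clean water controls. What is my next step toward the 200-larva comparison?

Your pilot gives nine, sixteen and seven, against an expectation of eight, sixteen and eight. That is about as close as 32 larvae can come, though the bands report what amplified, so it is worth asking whether anything else could produce them.

The shorter product could outcompete the longer one and make heterozygotes look homozygous for the insertion. That would deplete the double-band class and swell the lower-only class, and you see neither. Contamination would tend to add double bands, and your water controls are clean. Melanin from the wound can inhibit PCR, but all 32 larvae gave a product. A transposon copy elsewhere should not amplify with your flanking primer, and you have sequenced both junctions.

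A second ebony allele could hide behind a wild-type band, which would be a real concern with common third-chromosome balancers. Your parents are unbalanced, so that route is closed. An exon insertion with dark homozygous adults also gives good reason to expect loss of function.

The photograph records darkness, which depends on wound size and background cuticle as well as melanization. Larval cuticle is largely clear, however, so adult body color should not masquerade as a scab. Variation in pricking should fall evenly across genotypes, since these are siblings wounded before you know what they are. Maternal product or a linked variant could qualify the eventual interpretation, but neither is a reason to delay the comparison.

Go ahead with the 200 larvae using the same cross and PCR, expecting about fifty of each homozygote and a hundred heterozygotes. Keep each photograph and DNA tube under one number, and measure scab area and darkness against adjacent cuticle before revealing the genotypes, with the two homozygous classes as your main comparison. I am confident that the genotyping is ready and needs no further pilot. Whether ebony changes the scab at four hours is still open.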